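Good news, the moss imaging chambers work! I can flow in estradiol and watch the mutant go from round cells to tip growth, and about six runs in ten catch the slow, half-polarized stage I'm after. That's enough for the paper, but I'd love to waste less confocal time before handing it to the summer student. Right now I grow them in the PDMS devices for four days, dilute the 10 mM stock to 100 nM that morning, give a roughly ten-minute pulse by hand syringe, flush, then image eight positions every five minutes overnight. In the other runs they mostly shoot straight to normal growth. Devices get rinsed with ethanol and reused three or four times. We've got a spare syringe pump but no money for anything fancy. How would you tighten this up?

I'd start with a fresh device for every run and less estradiol. PDMS absorbs estradiol and releases it later, and an ethanol rinse won't reliably clear it. Some lines respond well below 1 nM, so reused chambers may be inducing your cells during the four days of growth. If your notes allow, check whether the fast runs were in older devices.

1. Cast devices in batches and use each once. To test for carryover, grow the mutant in a new and a used device without adding hormone, and look for polarization on an ordinary microscope. If you must reuse them, give them several long ethanol soaks, dry thoroughly, and repeat that test.

2. Lower the dose, since 100 nM may push cells through the intermediate stage too quickly. Away from the confocal, compare ten-minute pulses of 1, 3, 10, 30 and 100 nM, and choose the lowest that reliably gives half-polarized cells. Do this in fresh devices, which may need more hormone than used ones. Also try continuous perfusion at 0.02, 0.05, 0.1, 0.2, 0.4 and 1 nM, which may hold cells at that stage. A sensitive line can go from barely polarized to nearly normal within this range, with twofold steps changing the outcome. Yours may need more, so judge by cell shape and go higher if they stay round.

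3. Let the pump deliver the pulse and flush, because hand delivery varies both exposure and washout. Start around 5 to 10 µL per minute if the cells stay put, time arrival and clearance once with dye, and flush for at least 20 minutes and ten system volumes. Keep separate syringes and tubing for hormone, preferably PTFE rather than silicone.

4. Freeze single-use 100 µM aliquots in DMSO. Going from 10 mM to 100 nM is a 100,000-fold dilution, whereas 10 µL of the aliquot into 10 mL is hard to get wrong. For a lower dose, make the aliquots at 1,000 times that concentration.

5. Load tissue of the same age each time, and check it in brightfield before committing the confocal. Prepare two devices so you can reject one with cells already elongating.

For the student, write a one-page protocol with pictures of good and bad starting cells, and have them log the device, pulse timing and time to first polarization.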